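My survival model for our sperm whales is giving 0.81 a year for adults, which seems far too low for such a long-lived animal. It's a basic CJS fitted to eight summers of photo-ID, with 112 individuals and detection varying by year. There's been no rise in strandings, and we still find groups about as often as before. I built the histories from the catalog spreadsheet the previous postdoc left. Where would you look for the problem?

I'd look first for transients. CJS estimates apparent survival, so a whale that passes through once counts as dead, and sperm whales range far beyond most study areas. You're right to doubt 0.81: you'd expect about 0.95 or higher, and yours implies losing three quarters of the original adults over the study.

Count the animals seen in only one summer, then run the goodness-of-fit tests in R2ucare, especially TEST 3.SR. Refit with separate survival for the first interval after initial sighting and all later intervals. If the later estimate rises to the mid 0.90s, you have your explanation. Separate out mature males if you can, since their movements differ from those of females.

Next I'd audit the spreadsheet. A whale whose fluke changes, or is poorly photographed, can get a second ID, creating a false death and a false recruit. Compare whales that disappear with those first seen afterward, and refit using only good photos of distinctive adults. Poor photos can also mimic transience, so look at the pictures behind the single sightings. Trace a dozen histories back to dated images, checking for renamed IDs and unfinished matching in recent years. Ask the postdoc, if you can, whether every resighting was logged.

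The third candidate is temporary emigration, with social units staying away for several years or survey coverage shifting. Plot the histories sorted by unit. Whole units vanishing together suggest movement, and TEST 2.CT can flag the resulting uneven detection. Try a detection mixture model, or a robust design if you have repeat surveys within summers. Companions aren't independent, so expect your intervals to be too narrow.

Also check that 0.81 isn't an average including the last interval, where survival and detection are confounded if both vary by year. If it stays low after all this, report it as apparent survival, with regularly returning units shown separately. Take losses within those units seriously, because carcasses rarely strand and steady group encounters can hide shrinking groups.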